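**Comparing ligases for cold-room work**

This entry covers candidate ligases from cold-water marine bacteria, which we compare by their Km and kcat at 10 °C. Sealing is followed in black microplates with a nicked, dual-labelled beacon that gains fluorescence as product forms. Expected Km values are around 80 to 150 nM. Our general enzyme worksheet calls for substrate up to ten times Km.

Keep the fitted series at about 10–225 nM beacon unless higher concentrations have been validated.

1. Run eight concentrations in triplicate within that window, with saturating cofactor and at most about 1 nM enzyme. Past roughly 300 nM, fluorescence may trail sealing, lowering both fitted constants.
2. Include scouting wells at 300, 600 and 1,200 nM, and cut off comfortably below any lag or slowdown. The threshold is weakly supported and may differ in the cold.
3. Check any decline on a urea gel, using matched, early-stopped reactions with end-labelled, quencher-free DNA. Consider a Ki only if fraction ligated × concentration also declines, because reporter delay resembles inhibition. Admit high wells that rise promptly and match the gel.
4. Convert slopes using the sealed standard's calibration slope minus the nicked standard's, since unsealed beacon also glows.
5. Fit v = Vmax[S]/(Km + [S]), calculate kcat = Vmax/[E], and record exclusions. Refit without the uppermost point, because saturation is extrapolated.
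6. Move candidates whose Km nears the ceiling to gel time courses, as the beacon cannot constrain them.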